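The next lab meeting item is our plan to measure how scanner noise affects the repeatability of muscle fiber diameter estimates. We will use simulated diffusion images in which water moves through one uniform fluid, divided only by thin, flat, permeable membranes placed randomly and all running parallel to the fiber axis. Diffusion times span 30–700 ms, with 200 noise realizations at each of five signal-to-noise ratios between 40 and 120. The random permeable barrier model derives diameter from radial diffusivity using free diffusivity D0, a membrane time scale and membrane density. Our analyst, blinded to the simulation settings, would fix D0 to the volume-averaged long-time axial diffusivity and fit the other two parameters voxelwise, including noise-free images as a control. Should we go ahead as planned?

The plan depends on whether long-time axial diffusivity really represents D0. A simulated water molecule moving across the fiber axis meets membranes and is delayed. Moving along the axis, it meets nothing, because every membrane is flat and parallel to that direction. Crossing a membrane puts it in the same fluid, so its axial displacement remains free from 30 to 700 ms. In real muscle, internal structures and fiber misalignment can lower axial diffusivity, but neither exists here. That objection does not apply.

The displacements next become signals, and noise is added. A magnitude noise floor could bias the axial estimate downward, since that direction is the most attenuated. At ordinary diffusion weightings, however, a baseline signal-to-noise ratio of 40 leaves the signal well above the floor. Any small remaining bias is also a consequence of scanner noise and belongs in the result.

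Axial estimates are then averaged over the volume. This would erase real differences in D0 if any existed, but the fluid is uniform, so only noise is lost. The resulting stability could flatter repeatability relative to a fit with three free parameters. It is nevertheless a real property of the procedure being tested, and the blinded analyst obtains D0 from the images without access to the true value.

Finally, each voxel's radial curve yields a membrane time scale and density, and hence a diameter. These parameters could trade off if the sampled times missed the approach to restriction. For a typical muscle-like diffusivity, water travels roughly 10 to 50 µm over this window, which is comparable to usual fiber sizes. Any remaining amplification of noise is what the study aims to measure, while the noise-free images expose the model's own offset. Two hundred realizations determine each standard deviation to about 5% if the estimates are roughly normal, enough to resolve the trend across a threefold noise range.

None of these concerns undermines the stated question, and confidence is high that the D0 choice is valid for this geometry. The study should go ahead as planned.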